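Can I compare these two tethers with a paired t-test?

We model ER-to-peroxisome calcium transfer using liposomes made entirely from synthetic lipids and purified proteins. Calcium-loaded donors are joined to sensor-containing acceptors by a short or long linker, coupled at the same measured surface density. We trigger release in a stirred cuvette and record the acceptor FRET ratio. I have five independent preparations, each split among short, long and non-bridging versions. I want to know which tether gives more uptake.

Yes, a direct paired comparison suits this experiment.

The time to worry is when tethers are expressed in cells. There, changing the linker can change how much protein reaches peroxisomes and whether they gather near the nucleus, so equal expression does not isolate spacing. Native ACBD5 contacts can also make two constructs look alike even though only one could restore uptake without them. That calls for measuring localization and comparing the constructs with ACBD5 both present and depleted.

Your vesicles are built from defined components. They have no native tether to remove, no targeting machinery and no nucleus to gather around, and you set the surface density yourself. Go ahead as follows.

1. For each trace, subtract the background from both channels and calculate the FRET ratio.

2. Average a fixed window before release to get the baseline. Find the peak within a fixed window afterward, and subtract the baseline to get the rise. Use the same windows throughout, and make sure the sensor is not saturated.

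3. Average any repeated cuvettes, leaving one value per construct per preparation. Your sample size is five.

4. Within each preparation, calculate d, the long-tether rise minus the short-tether rise. Plot these differences to see whether one preparation dominates.

5. Calculate the standard error, SE = SD(d)/√5, and then t = mean(d)/SE, with four degrees of freedom. The 95% confidence interval is mean(d) ± 2.776 × SE.

6. Show baseline, peak and rise for all three versions. The non-bridging sample tells you how much uptake occurs without attachment.

This answers which tether gives more uptake in your system. If you later want to credit a particular membrane separation, measure the gaps and contact areas by electron microscopy, because linker length only predicts a span.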